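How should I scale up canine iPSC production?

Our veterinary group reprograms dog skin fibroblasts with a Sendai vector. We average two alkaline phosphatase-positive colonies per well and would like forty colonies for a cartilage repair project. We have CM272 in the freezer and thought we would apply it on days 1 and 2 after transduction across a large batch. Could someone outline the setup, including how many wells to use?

Every colony in a Sendai experiment depends on the vector continuing to replicate its RNA long enough to reprogram a cell. CM272 induces antiviral interferon genes in human fibroblasts, and adding it after Sendai can wipe out the yield. It roughly triples lentiviral yield by helping the factors bind chromatin, but that cannot compensate for losing the factors. A larger treated batch could simply be a larger empty one.

Support for this warning is limited, interferon has not been proved responsible, and dog cells may differ. I would proceed as follows.

1. Settle the vector. If you keep Sendai, run production without CM272. To use the drug, choose episomal plasmids or, if integration is acceptable, inducible lentivirus.

2. Size the Sendai batch from untreated counts. Forty colonies at two per well requires twenty wells, plus your normal margin.

3. Titrate the drug on spare cells, beginning at 200 nM for 48 hours. Look for less H3K9me2 relative to total H3 with growth preserved. The window is narrow in human cells.

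4. Measure canine OAS1, MX1 and MX2 after treatment, alongside vehicle. If they increase, allow for zero colonies from the combination.

5. Confine any Sendai test to three drug wells and three vehicle wells from one dog. Follow vector RNA and viability during the first week. If RNA declines in treated cells that remain healthy, antiviral restriction is likelier than toxicity.

6. If you change vectors, treat after episomal transfection, or for the 48 hours directly before doxycycline with lentivirus. Leave no gap, since H3K9me2 rebounds within two days. Do not assume pretreatment and washout will work for Sendai, as that is untested and the antiviral genes would already be induced.

7. Around day 30, divide colonies by cells seeded and compare with vehicle for the same dog and vector. Scale up a treated condition only after it shows a benefit.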